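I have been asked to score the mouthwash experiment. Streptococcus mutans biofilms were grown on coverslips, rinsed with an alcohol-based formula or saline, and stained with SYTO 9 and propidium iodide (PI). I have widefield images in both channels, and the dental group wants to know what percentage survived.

The green cells need checking. SYTO 9 also binds the cell perimeter, where PI does not displace it. Damaged cells that have apparently lost their nucleic acids therefore become PI-negative green rings, which widefield optics blur into healthy-looking dots. Unless extracellular PI staining is substantial, I'll report the green fraction as maximum survival and the red fraction as minimum damage. Evidence comes mainly from ethanol-treated Staphylococcus aureus, and other labs' results are mixed, so I'll examine our samples by structured illumination microscopy, count hollow rings as damaged, and plate for survivors.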